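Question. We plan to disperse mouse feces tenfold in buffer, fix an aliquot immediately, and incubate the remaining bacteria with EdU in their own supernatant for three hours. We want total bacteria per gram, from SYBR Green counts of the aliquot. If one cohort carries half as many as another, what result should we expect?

Model answer. Living cells are being put on thin rations, which can distort whatever is measured afterward. Early-weaned mouse pups, for example, grow poorly on recovery gel alone, possibly through malnutrition.

For that to matter, the measurement must depend on performance during the shortage. EdU labeling does: diluted supernatant gives essentially none in three hours, probably because it cannot support replication. Measuring replication potential therefore calls for a 1:1 mixture with reduced BHI broth.

These counts, however, come from cells fixed beforehand, and SYBR Green stains the DNA already present. The incubated cells may well stall, but that cannot affect the aliquot. Count as planned, correct for dilution and fecal mass, and expect about a twofold difference.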